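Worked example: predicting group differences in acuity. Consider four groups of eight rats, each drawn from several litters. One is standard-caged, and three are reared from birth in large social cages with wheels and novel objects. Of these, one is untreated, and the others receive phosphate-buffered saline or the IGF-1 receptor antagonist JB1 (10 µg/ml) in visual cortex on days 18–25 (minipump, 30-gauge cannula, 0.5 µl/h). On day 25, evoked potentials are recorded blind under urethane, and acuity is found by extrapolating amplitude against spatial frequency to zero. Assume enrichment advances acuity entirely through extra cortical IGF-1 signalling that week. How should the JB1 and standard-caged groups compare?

At day 25, rat acuity is still developing, so faster maturation appears as higher acuity. The untreated and saline-infused enriched groups should therefore both exceed the standard-caged group. By assumption, that whole advantage comes from extra cortical IGF-1 signalling on days 18–25. JB1 blocks the receptor in that place during that week, so an effective dose should remove the advantage, despite the earlier enrichment.

Might a week of JB1 instead lower acuity by damaging the cortex? The pump delivers 5 ng an hour, or less than 1 µg over the week, of a small peptide that is diluted and degraded as it spreads. General toxicity is unlikely at that exposure. The main wave of developmental neuron death is also over by day 18, and cortical neurons have several other sources of trophic support, so competitive antagonism of this receptor is unlikely to kill them. Any effect of the cannula or fluid is shared by the saline group. Finally, a modest general weakening of responses would scale the amplitudes down without moving the spatial frequency at which they extrapolate to zero. Damage therefore gives no good reason to alter the prediction.

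The JB1 rats should have about the same acuity as the standard-caged rats, with both groups below the untreated and saline-infused enriched animals.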